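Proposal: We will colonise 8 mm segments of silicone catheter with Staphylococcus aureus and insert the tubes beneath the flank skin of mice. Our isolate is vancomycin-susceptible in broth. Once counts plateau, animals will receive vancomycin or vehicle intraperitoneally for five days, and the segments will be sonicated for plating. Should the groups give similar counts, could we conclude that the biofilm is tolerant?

Review: Most readers would first ask about ordinary resistance, but the broth result answers that. My concern is that the design infers a property of the target from its survival, although the agent has to enter a confined space to meet it. Anything that an agent cannot reach will persist, however vulnerable it is. Protein purifiers meet this when they add a wall-digesting enzyme to intact bacteria: poorly accessible wall probably survives and carries contaminants along, and digesting after the cells are broken gives a cleaner preparation.

Here the confined space is the bore of the segment. It has no circulation and becomes blocked by host tissue and immune cells, which probably limit vancomycin entry. The survivors are nonetheless recovered by sonication. Similar counts could therefore reflect either shelter or tolerance, and the proposed conclusion would not follow.

Intact subcutaneous segments can hide an antibiotic's entire effect, so please slit them lengthwise before inoculation. Lay each with its exposed lumen downward, directly on the tissue, and treat the vehicle group identically. Record orientation and plugging at removal. Include intact segments alongside opened ones in a pilot: a reduction confined to the opened pieces would point to poor access. Tolerance should be considered only after that comparison.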